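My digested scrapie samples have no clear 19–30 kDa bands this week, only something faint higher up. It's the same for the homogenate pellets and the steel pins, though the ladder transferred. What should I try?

Since both pellets and pins failed, suspect a shared step, most likely antibody detection. The ladder only shows that transfer worked.

Run one gel with undigested brain homogenate, a previously good digest, this week's digest and a PK-only lane, then work through these causes.

1. If even undigested brain is weak, replace the antibody dilutions and ECL, check the secondary matches, and keep azide out of HRP buffers.
2. If undigested brain is strong but both digests are blank, check the epitope. PK removes the N-terminus up to about residue 90, so use a core antibody such as 6H4 or Sha31. 3F4 misses wild-type mouse and sheep PrP.
3. If only the new digest fails, suspect overdigestion. Recheck the PK stock, try 10, 25 and 50 µg/mL for 30 to 60 minutes at 37 °C, and stop with 2 mM Pefabloc.
4. If signal sits near the wells, denaturation is probably incomplete. Heat for 10 minutes at 100 °C in fresh sample buffer with at least 2% SDS.

The faint band's size helps too. A sharp band near 30 kDa that appears in the PK-only lane is cross-reacting enzyme, while 33 to 35 kDa suggests undigested PrP.

If the controls work but titration doesn't help, digest a fresh positive aliquot and load it without pelleting, saving your pins until that works.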